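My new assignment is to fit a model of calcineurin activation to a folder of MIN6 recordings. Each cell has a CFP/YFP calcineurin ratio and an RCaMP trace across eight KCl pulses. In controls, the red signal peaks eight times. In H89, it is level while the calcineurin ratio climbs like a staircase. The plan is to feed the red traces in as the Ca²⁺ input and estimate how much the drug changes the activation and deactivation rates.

Everything I fit depends on that input, and the staircase makes me doubt it. Calcineurin needs Ca²⁺, and H89 can leave RCaMP level despite continuing spikes. With constant Ca²⁺ as input, my rates would absorb the error.

Using occupancy C²/(Kd² + C²), an imagined rise from 50 to 200 nM covers under 4% of an early RCaMP's range (Kd about 1 μM), but over 40% of YC-Nano50's (about 50 nM).

Before fitting, I'll request sister cells carrying YC-Nano50 and RCaMP, with no calcineurin reporter to contaminate cyan and yellow. They need the same eight pulses with and without H89, added beforehand and restored at each washout. Both background-corrected, baseline-normalized readouts must follow the control pulses. I'll accept reversible, pulse-timed yellow/cyan rises above buffer exchanges as spikes, and check resting saturation if none appear.

If spikes remain, my input must be pulsed, with its timing credited to parallel cells. Their height stays unknown, because YC-Nano50 is uncalibrated, saturates and buffers. I'll fit across plausible amplitudes and report how much the rates depend on that choice.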